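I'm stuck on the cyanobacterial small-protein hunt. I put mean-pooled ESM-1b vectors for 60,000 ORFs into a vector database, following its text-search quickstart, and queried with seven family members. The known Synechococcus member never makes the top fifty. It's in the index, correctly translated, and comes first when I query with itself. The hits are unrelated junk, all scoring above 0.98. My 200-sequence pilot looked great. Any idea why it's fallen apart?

My best bet is the distance metric. Text-search quickstarts usually use cosine, which fits your junk scoring above 0.98. With mean-pooled ESM-1b vectors, cosine can bury a short, divergent relative with every query, possibly because it discards vector length. The pilot could hide the problem because you now have 300 times as many competitors.

Take the original, unnormalised vectors, re-embedding if the database rescaled them, and rank by Manhattan distance (the sum of absolute differences) or Euclidean distance, smallest first. Don't scale to unit length, as Euclidean then reproduces the cosine ranking. Do the search in NumPy, since the whole set is only about 300 MB.

Switching doesn't help in every dataset, so run exact cosine search too, and compare the Synechococcus rank. If exact search alone rescues it, the database's approximate index or compression was losing it, which a successful self-query doesn't exclude.

If it stays buried, try removing the large component these vectors share. Subtract the mean of all 60,000 and divide each dimension by its standard deviation, transforming the queries identically. Then look at the junk. Hits that share your queries' length or hydrophobicity suggest those properties dominate, so try projecting out the top one to five principal components and restricting to a plausible length range. Check that pooling excludes padding and the start and end tokens, which weigh heavily in short proteins. A sequence should give essentially the same vector alone as in a batch with longer ones.

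Judge each change by holding out each of your eight known members in turn and recording its rank among all 60,000, so you aren't tuning to one protein. Score candidates both by their best match to any query and against the family average, and keep whichever recovers more.

Alongside this, I'd align the seven with MAFFT, build a profile with hmmbuild and run hmmsearch on the same ORFs, trying --max for such short sequences. Averaging can wash out a small conserved motif that a profile will catch. If that recovers Synechococcus, use it as your main search, with conserved gene neighbourhood to support weak hits.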